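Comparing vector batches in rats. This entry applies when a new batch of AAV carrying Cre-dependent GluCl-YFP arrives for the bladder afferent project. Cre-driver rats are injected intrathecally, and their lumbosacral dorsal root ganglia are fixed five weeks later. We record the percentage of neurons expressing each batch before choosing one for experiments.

Here YFP is fused to a membrane channel, so even antibody staining may be too weak to score.

1. Detect YFP mRNA by amplified in situ hybridisation, which works regardless of protein abundance.
2. Count the fraction of neurons exceeding the mean plus two standard deviations of identically processed negative-probe sections, so that background defines the cutoff.
3. Score Cre-negative rats given each batch, because uninjected rats cannot show leak.

This advice rests on qualitative observations in mice. Compare both methods on adjacent rat sections before trusting an antibody.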